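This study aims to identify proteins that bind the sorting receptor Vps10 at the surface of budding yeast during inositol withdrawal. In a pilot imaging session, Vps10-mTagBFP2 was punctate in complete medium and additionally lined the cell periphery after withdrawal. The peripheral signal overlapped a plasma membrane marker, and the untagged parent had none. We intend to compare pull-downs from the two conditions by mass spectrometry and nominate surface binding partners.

The only evidence for a surface pool comes from mTagBFP2, a tag that gives many internal yeast proteins spurious plasma membrane signal in some experiments but not others. The pilot controls cannot distinguish this from transport. Because withdrawal could alter binding partners without moving Vps10, the proteomics could yield a convincing but wrongly interpreted list. It will therefore depend on the first three steps below.

1. We will construct Vps10-GFP with matching promoter, linker, terminus and copy number.
2. Both fusions will be imaged in parallel, with and without inositol, on a minimum of three days. The fraction of cells with peripheral signal will be reported by day. An unrelated mTagBFP2 fusion will be included, although a negative result from it will not validate our construct.
3. The search for surface partners will proceed only if withdrawal reproducibly induces peripheral GFP signal too. Signal confined to mTagBFP2 will be reported as a probable tag artifact. Interim reports will carry this caveat and make no trafficking claim.
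4. Internal puncta will be assessed independently against markers of the late Golgi and other punctate organelles, in about 30 cells in each of three replicates. Colocalization will require a shared z-section and overlap exceeding half the punctum's area.
5. For each channel, we will divide colocalized puncta by total puncta, relying on the channel with fewer puncta where brightness differs. Our targets are above 44% for the intended compartment and below about 5% for unrelated ones. Late Golgi and early endosomes will count as one compartment.

The artifact has been described only qualitatively, by one laboratory, in log-phase cultures at 30 °C. Its behavior under nutrient stress is untested, so a real surface pool remains possible. Since GFP fusions can also mislocalize, our conclusion will rest on agreement between the tags.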